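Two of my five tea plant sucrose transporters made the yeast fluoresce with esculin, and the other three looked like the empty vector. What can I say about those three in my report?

You can say that those three "showed no detectable esculin uptake above the empty vector control in yeast under the conditions tested." Give the esculin concentration and pH. Your two positives show that the assay worked for those two.

That doesn't establish that the other three can't transport sucrose. They may be poorly expressed or fail to reach the yeast plasma membrane, which is particularly plausible for SUT4 family members, as these often reside on the vacuolar membrane. A working low-affinity SUT4 can also stay at background with the usual 1 mM esculin. Some genuine sucrose transporters, such as rice OsSUT1, don't accept esculin, so mention which clade each belongs to.

As follow-up, propose retesting any SUT4 types with 8 mM esculin at pH 5. This doesn't always help, so check with matched vector cells and sucrose competition. Add GFP fusions to check expression and location, and radiolabelled sucrose uptake or growth of the SUSY7/ura3 strain on sucrose to test transport itself.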